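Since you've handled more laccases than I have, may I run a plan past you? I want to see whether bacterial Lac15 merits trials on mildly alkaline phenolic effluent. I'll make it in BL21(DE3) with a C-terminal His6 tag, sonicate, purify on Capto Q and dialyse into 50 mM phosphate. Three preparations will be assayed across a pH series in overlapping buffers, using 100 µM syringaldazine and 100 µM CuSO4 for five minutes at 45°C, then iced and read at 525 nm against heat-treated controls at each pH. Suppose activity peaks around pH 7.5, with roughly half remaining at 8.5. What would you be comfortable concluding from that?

Let me think about what shapes that curve. With phenolic substrates, raising the pH makes the phenol easier to oxidise, while hydroxide increasingly inhibits the trinuclear copper site, so a peak followed by a decline makes sense. Your overlapping buffers separate pH from buffer effects, and the heat-treated controls account for oxidation by copper or alkali alone.

Could the His tag be giving you a different profile from the native enzyme? A terminal tag can alter absolute turnover somewhat, but every point uses the same construct, so a general change in rate drops out of the relative curve. To mislead you, it would have to shift the profile by a pH unit or so, which is unlikely when the shape comes mainly from the substrate and the buried copper centres. I'd leave it on.

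I'd be comfortable concluding that your Lac15 oxidises syringaldazine best near pH 7.5 and retains about half that activity at 8.5, in a five-minute assay at 45°C with added copper. That merits trials on your mildly alkaline effluent.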